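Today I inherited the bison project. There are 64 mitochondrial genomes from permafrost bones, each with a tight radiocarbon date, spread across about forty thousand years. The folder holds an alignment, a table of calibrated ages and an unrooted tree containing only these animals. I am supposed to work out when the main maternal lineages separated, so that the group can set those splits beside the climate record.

Before I can date the deepest split, I need to know which split it is, and this tree doesn't say. My habit would be rtt and then node.dating, or simply TreeTime. Both routes root by regressing tip distance on age, as though each bone were an independent observation. Related animals share most of their path from the root, so the best line can belong to the wrong root. The dating step then has to give branches durations that their substitutions don't support.

Even with a true strict clock, something like one to two fits in five can fail diagnostics this way, while fits that search for the root during dating seldom do. The evidence is narrow and simulated, and may not transfer to ancient DNA. I can check by simulating with our sample ages and seeing whether the root is recovered.

First I'll convert ages to dates that increase toward the present, and branch lengths to substitution counts. I'll view the regression only for temporal signal.

Then comes the important part, which is `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search would also do.

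Afterwards I'll have DiagnoDating simulate substitutions along the fitted tree. Our real mean, variance and maximum branch length, and the fraction of length on internal branches, should look ordinary among the simulations after false discovery rate correction.

For residuals I'll use posterior trees, because a point estimate understates their spread. Each branch with l changes gets a uniform draw u between F(l−1) and F(l), with F the cumulative Poisson at mean rate × duration. I'll compare qnorm(u) with N(0,1) by Anderson-Darling and record the median p across trees.

A failure would send me to the outlying branches, then to uneven rates, structured herds or insufficient signal. Even a clean result won't prove the ages.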